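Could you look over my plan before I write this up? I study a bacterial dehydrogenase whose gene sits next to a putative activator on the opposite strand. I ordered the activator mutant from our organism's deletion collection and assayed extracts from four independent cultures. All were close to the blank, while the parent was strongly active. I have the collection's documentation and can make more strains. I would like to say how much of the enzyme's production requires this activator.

Find out exactly which DNA your mutant has lost before you attribute anything to the activator. Collection deletions follow the gene boundaries accepted when they were designed, and they can cut into a neighbor. If yours removed the dehydrogenase's start or promoter, all four cultures would be inactive even if the activator played no part.

1. Take the construction primers from the documentation and find their homology arms in the parent genome. Everything between the arms was replaced. If the primers are not listed, sequence both cassette junctions.

2. Lay that interval over the current annotation. Look on both strands for coding sequences, ribosome binding sites, promoters and regulator binding sites. If the dehydrogenase and its control region are clearly spared, keep the strain and go to step 5.

3. If either is damaged, describe your result as a combined disruption that cannot measure regulation. Removing the cassette will not bring the lost DNA back.

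4. Make a smaller deletion within the activator's coding sequence, leave the intergenic DNA alone, and sequence the junctions. If the control region is poorly defined, make one version starting just after the start codon and another starting farther in. Agreement supports regulation, while disagreement suggests a local effect or leftover activator function.

5. Assay the verified mutants with the parent and a dehydrogenase knockout. Add knockouts of co-regulated genes to see what they contribute, and an unrelated mutant with the same cassette to test the marker.

6. Calculate the dependent fraction as (parent − clean activator knockout)/(parent − dehydrogenase knockout). This assumes equal background from other enzymes. If that is doubtful, measure the activator knockout's background in a mutant lacking both genes.

7. Supply the activator alone on a plasmid, which should restore activity only where the dehydrogenase gene is intact.

Your conclusion may well survive, but the number must come from a strain that can still make the enzyme.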